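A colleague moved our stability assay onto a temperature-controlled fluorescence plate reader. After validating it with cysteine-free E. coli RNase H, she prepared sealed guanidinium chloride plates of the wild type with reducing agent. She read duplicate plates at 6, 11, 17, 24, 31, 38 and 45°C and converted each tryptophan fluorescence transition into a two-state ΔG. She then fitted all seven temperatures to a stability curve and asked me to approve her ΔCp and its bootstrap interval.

Fitting every temperature is customary, but it assumes that two-state analysis remains valid in the cold. For wild-type RNase H, apparent ΔG stops declining below about 15°C. Her two coldest sets can therefore flatten the curve and drag ΔCp down, a bias that bootstrapping cannot detect. Her validation does not cover this, since the behavior requires a cysteine that the variant lacks, and reducing agent does not remove it.

I asked her to fit 17 through 45°C to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], using kelvin, with Ts the temperature of peak stability and ΔHs the enthalpy at that peak. She should then predict ΔG at 6 and 11°C. If plates equilibrated overnight lie systematically above those predictions, beyond replicate and prediction error, she should report them as excluded. Moving the cutoff upward should make ΔCp increase and then hold steady. Only then is the bootstrap worth repeating.

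The mechanism is unsettled, so this comparison also checks where the boundary lies under her conditions.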